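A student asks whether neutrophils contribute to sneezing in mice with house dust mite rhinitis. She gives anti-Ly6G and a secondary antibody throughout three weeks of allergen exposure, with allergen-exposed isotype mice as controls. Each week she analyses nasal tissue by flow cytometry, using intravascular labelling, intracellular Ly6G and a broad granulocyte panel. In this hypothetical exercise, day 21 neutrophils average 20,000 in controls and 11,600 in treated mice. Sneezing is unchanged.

**1. What should she do before calling this a weak, 42% depletion?**

She should divide the extravascular CD11b+ Ly6G+ cells by Siglec-F, using a fluorescence-minus-one boundary and keeping Ly6G− eosinophils separate. Extended treatment can lower Siglec-F+ neutrophils more dependably than Siglec-F− neutrophils, which a total conceals.

**2. Suppose control and treated means are 8,000 and 800 for positive cells, and 12,000 and 10,800 for negative cells. What should she report?**

Depletion equals 100 × (1 − treated mean / same-day control mean), giving 90% and 10%. She should present both with confidence intervals, counts, percentages and totals, then repeat this for days 7 and 14. Any pass mark applies to each subset individually.

**3. What can she conclude?**

Sneezing continued despite the loss of most Siglec-F+ neutrophils, and the earlier harvests will show how long they were missing. The role of Siglec-F− cells remains essentially untested. Real evidence for this imbalance is slight and inconsistent across laboratories, so anyone studying allergy should check both subsets in their own mice.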